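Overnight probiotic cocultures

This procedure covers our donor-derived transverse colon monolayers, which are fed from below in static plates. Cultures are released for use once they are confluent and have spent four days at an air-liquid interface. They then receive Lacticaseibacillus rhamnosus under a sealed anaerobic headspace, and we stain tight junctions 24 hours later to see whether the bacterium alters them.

1. Start with 8 µm PET, because healthy-looking sheets on Matrigel-coated 0.4 µm PET can disintegrate during anaerobic coculture.
2. Treat with plasma, aminosilane and glutaraldehyde so that collagen stays attached.
3. Gel 200 µL of neutralized 1 mg/mL collagen I per 12 mm circle, since large pores alone prevent confluence.
4. Dry at 40 °C for at least five hours to form a film, then rinse, mount, disinfect and coat with 1% Matrigel.
5. Check each donor's coverage after full exposure alongside standard inserts, because validation remains sparse.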